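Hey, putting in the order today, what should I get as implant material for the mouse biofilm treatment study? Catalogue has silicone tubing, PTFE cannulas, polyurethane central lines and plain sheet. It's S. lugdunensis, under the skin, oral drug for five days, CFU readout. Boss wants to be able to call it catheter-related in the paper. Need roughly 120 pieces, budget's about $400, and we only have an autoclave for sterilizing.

Get the PTFE cannulas, ideally 14-gauge intravenous ones about 45 mm long. They're real clinical catheters, 1 cm segments are well established in mouse subcutaneous staphylococcal models, and they arrive sterile but tolerate autoclaving. You'll get three or four pieces from each after discarding the hub and tapered tip, so a box of 50 covers your 120 plus a pilot. That should fit within $400, but check the price, and confirm that they're PTFE, since many similar cannulas are polyurethane. Choose plain ones with no antimicrobial coating, all from one lot.

Silicone tubing is the best fallback if the cannulas are too expensive. Two metres of medical-grade tubing, around 2 mm outside diameter, is enough, and it autoclaves well, though "catheter segment" is harder to justify unless it's sold as catheter tubing. Polyurethane central lines are better if the paper is specifically about that material, but you'd need eight to ten, which could exceed the budget, and they can deform in the autoclave. Skip the sheet, since it won't support the catheter claim.

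Remove the needles and cut the pieces against a ruler with a fresh scalpel, keeping them the same size, because surface area affects the counts. Split each lengthwise before inoculation and implant it with the opened lumen facing down against the tissue. Intact tubes have no flow under the skin and plug with tissue and immune cells, which can shelter bacteria and make an active drug look ineffective. Cut aseptically in a cabinet, or cut on the bench and autoclave at 121 °C for 15 to 20 minutes in one pouch per surgery day. Treat every piece the same way, and incubate a couple in broth as a sterility check.

Before the main study, check in a few untreated mice that your S. lugdunensis strain holds a steady burden through to the final harvest day, as spontaneous clearance would leave little drug effect to measure. The benefit of splitting is uncertain for any given drug, so also check that a reference antibiotic lowers counts. At harvest, flush the opened channel as well as sonicating and vortexing, so you recover the bacteria in it. In the paper, describe the splitting and call it a "subcutaneous catheter-associated infection model", which gives your boss the wording without implying a bloodstream infection.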